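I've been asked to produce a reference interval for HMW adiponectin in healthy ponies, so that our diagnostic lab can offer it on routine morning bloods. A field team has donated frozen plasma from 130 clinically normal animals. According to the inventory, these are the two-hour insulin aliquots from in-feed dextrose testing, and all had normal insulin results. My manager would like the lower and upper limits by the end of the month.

Limits calculated straight from these tubes would probably sit too high, and could make healthy resting ponies look deficient. Two hours after eating dextrose, HMW adiponectin tends to be up by something like 20–50%, even with total adiponectin flat. Our clients' unfed patients would be judged against the wrong distribution.

Could I scale everything down? No, because roughly a third of animals don't rise, and the others rise unequally, so I couldn't recover the tails. The normal insulin results don't protect me either, since insulin status doesn't seem to predict the shift.

So I need different plasma. I'll ask for the aliquots drawn just before the meal, keeping those with at least three hours off hay and concentrates. If there are none, we must collect afresh under those conditions. Then I'll calculate the 2.5th and 97.5th percentiles with confidence intervals, and print the same feeding instructions on our submission form.

To explain any delay, I can assay some same-day pairs, subtract pre-meal from two-hour values, and give my manager the median difference with a Wilcoxon signed-rank test.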